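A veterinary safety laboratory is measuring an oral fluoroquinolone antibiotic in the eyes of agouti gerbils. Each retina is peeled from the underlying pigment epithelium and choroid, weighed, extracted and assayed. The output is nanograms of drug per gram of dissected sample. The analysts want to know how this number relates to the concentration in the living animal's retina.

Let the true retinal concentration be C and that of the pigmented layers be RC. If those layers contribute a fraction f of the sample's mass, the assay returns (1 − f)C + fRC. Hence measured/true = 1 + f(R − 1).

Fluoroquinolones bind melanin, so R can be large. Supposing R is 200, keeping the error below 10% requires f below about 0.05%. Fresh peeling tends to leave pigment attached, and melanin absorbance only detects about 1%, so correction afterwards is impractical. The separation itself must improve.

Brief fixation lowers f by firming the layers. Take fluids before enucleation, hold the globe in 2 mL of 10% neutral buffered formalin for 90 minutes at room temperature, then open it and lift out the retina. Inspect sections for remaining pigment.

Fixation also multiplies the result by a retained fraction, estimated as fixed/fresh concentration in fellow eyes with the whole posterior wall pooled. Expect roughly one in pigmented rats and as little as half in albinos. The evidence is slim, so establish both timing and retention in gerbils, recognizing that pooling can hide changes within the retina.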